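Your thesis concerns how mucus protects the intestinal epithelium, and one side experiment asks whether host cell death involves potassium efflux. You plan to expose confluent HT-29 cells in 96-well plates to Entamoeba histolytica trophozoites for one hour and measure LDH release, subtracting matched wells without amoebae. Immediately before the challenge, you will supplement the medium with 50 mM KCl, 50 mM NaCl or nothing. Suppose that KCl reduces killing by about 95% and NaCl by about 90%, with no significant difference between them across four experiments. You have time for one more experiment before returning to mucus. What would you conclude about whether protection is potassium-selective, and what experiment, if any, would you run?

Adding 50 mM of either salt raises osmolality by nearly 100 mOsm/kg and increases chloride and ionic strength equally. Only KCl substantially reduces the outward potassium gradient. Protection by NaCl therefore shows that a shared property can nearly abolish killing, perhaps by impairing amoebic motility, adherence or trogocytosis, since both organisms experience the supplement.

It does not follow that potassium contributes nothing. Once NaCl has removed 90% of killing, only ten percentage points remain in which to detect anything more. Residual killing of 5% versus 10% could be noise or a real twofold difference, and four experiments with signals near background are unlikely to distinguish them. Salts with very different potencies can look identical at a saturating dose.

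Salt toxicity to the monolayer is covered by the matched wells without amoebae. That subtraction would not correct inhibition of LDH itself, but this much salt is very unlikely to remove nine tenths of its activity. Differences in growth are negligible within one hour.

Repeating 50 mM would retain the ceiling. A sorbitol comparison would help explain the shared protection while leaving selectivity unanswered, and a channel blocker could act on either organism. Lowering both salts together restores room for a difference while keeping osmolality and chloride matched at every dose. Even 10 mM added KCl roughly triples potassium in ordinary medium, with little osmotic change.

Selectivity is unresolved: protection at 50 mM very likely needs no potassium-specific action, but could conceal one. Run one matched titration of KCl and NaCl at 0, 5, 10, 20, 30 and 50 mM in replicate wells. Clearly greater KCl protection where NaCl protects only partly would support selectivity, without proving host efflux, while overlapping curves would argue against it. Then return to mucus.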